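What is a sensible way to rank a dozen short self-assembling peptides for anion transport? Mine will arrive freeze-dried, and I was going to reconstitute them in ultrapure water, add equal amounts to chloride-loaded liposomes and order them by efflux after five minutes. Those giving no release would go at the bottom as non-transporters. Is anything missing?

Rank them from 5 mM DMSO stocks, starting at 10 mol% of lipid, and repeat any water negative from DMSO. Some self-associating amino acid ureas carry chloride across POPC membranes when supplied in DMSO but, by report, not in plain water, so water might bury a good peptide too. The picture varies between groups, so try one active peptide from DMSO, water and 95:5 water/ethanol on the same liposomes, subtracting solvent-only runs. Quote stock solvent and concentration with your ranking. Unless an aqueous stock holds its own, use DMSO for all twelve.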